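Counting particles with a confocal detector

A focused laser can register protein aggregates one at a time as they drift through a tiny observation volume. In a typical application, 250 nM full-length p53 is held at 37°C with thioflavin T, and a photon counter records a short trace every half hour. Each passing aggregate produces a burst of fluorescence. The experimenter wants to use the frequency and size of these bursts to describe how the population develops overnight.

The obvious way to strengthen the bursts is to supply plenty of dye. However, the protein assembles in that same solution, and 10 µM ThT is enough to inhibit dilute p53, possibly by binding to the assembling species. Infrequent bursts may then reflect a reaction slowed by its own probe, whichever detector is used.

Aim instead for the minimum dye that gives countable events. Begin at 1 µM, which leaves p53 aggregation essentially undisturbed and suffices to image single particles. That figure comes from microscopy of one protein, so confirm it on the confocal instrument.

Prepare parallel incubations containing 0, 0.5, 1, 5 and 10 µM ThT in the measurement chambers themselves, which avoids transfer losses. When incubation ends, raise all of them to a common dye level and promptly record burst frequencies and intensities. Without this adjustment, better staining could disguise a shortage of aggregates. Work at the lowest concentration that yields bursts during the reaction and agrees with the sample incubated without dye. If detection is marginal, improve alignment and reduce background first.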